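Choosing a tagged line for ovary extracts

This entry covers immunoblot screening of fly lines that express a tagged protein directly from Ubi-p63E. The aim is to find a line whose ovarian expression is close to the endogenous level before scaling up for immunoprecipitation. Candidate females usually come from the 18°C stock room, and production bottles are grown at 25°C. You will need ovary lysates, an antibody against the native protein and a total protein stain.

1. Select lines using females reared at the production temperature. Screening straight from the stock room is quicker, but Ubi-p63E transgenes can yield more protein at 18°C, so a line that looks right there may fall short at 25°C. The familiar weakening of GAL4/UAS in the cold is no guide.
2. Rear a parallel set at 18°C if any experiment will use it. The increase is known only for co-expressed MSL1 and MSL2 at 86Fb, so your protein and insertion need their own test.
3. Load ovaries of matched maturity beside wild type and a twofold dilution series. These provide the target level and reveal saturation.
4. Probe known partners too. A stabilizing partner under the same promoter may add to the change.
5. Compute R as band intensity per total protein at 18°C divided by the same quantity at 25°C. Use independent rearings, and accept an increase when the confidence interval for log R lies above zero.
6. Record temperature and copy number on every extract, because the line's name alone does not specify its dose.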